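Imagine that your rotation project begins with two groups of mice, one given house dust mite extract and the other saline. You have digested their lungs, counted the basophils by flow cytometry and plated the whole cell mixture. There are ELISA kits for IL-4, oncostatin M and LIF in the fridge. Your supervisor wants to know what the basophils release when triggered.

Which trigger would you pick? Ba13 is tempting, since these cells transcribe its target, CD200R3. Yet at 1 µg/mL in digested lung, it can leave all three assays at baseline. Crosslink FcεRIα instead, using 1 µg/mL MAR-1. Even naive lung responds to that, unprimed.

Give each group its own isotype wells, because allergen exposure can raise basal release. Then collect after three hours. Wait until tomorrow, and background has climbed while the LIF response has gone. Not every laboratory sees the same pattern, so try both antibodies on your first plate.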